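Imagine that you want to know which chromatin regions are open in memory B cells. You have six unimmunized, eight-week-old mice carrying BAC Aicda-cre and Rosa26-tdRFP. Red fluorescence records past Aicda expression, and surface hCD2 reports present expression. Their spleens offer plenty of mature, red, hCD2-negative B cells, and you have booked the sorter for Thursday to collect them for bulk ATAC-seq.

You may be about to profile mostly naive chromatin. Cre can fire while a B cell is still developing, and the color stays long after CD93 has gone. Not every lab sees this equally, so test your colony. Ask what percentage of transitional T2 cells are red, and divide by the percentage among mature cells outside germinal centers. The closer you get to one, the more of your label development can explain. On Thursday, insist on a second credential: collect red cells that are IgM⁻IgD⁻, ideally IgG⁺ or IgA⁺. You will sacrifice unswitched memory, and that price is worth paying.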